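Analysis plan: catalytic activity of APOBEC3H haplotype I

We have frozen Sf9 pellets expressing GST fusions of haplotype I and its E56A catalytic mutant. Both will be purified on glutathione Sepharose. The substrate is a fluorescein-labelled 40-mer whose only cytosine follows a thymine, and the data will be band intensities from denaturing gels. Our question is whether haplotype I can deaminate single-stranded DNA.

The primary measurement will use protein still bound to the resin. Elution can strip this fusion of all detectable activity, so a blank result from soluble material could not answer our question.

Capture and assay will share one session, since bound enzyme also declines at 4°C. Washed resin will be made into a 50% slurry in reaction buffer, and 18 µL will immediately receive 2 µL of 1 µM substrate. After two hours in suspension at 37°C, we will remove the beads and treat the supernatant with uracil DNA glycosylase followed by alkali.

The outcome will be product/(product + remaining substrate), calculated after background subtraction. We will call the enzyme active if product appears with haplotype I beads but is absent from E56A and glycosylase-free reactions. A uracil-containing oligonucleotide exposed to beads will verify recovery and cleavage.

Any eluate will be compared with beads from its own batch at equal protein amounts. If only the beads work, we will report an active enzyme with probable loss during elution.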